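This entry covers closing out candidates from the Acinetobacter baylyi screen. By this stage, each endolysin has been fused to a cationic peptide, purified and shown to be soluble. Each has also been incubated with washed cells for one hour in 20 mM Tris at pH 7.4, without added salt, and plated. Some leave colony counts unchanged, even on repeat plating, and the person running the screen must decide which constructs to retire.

1. Keep the negatives for now. Even salt-free Tris can conceal several logs of killing, and repeating the assay there repeats the error.
2. Suspend about a million CFU/mL in 20 mM Tris and 20 mM HEPES, each at pH 7.4 and 8.0. This step matters most, because either buffer identity or pH can decide the outcome. Evidence is too thin to name a universal favorite, so run all four.
3. Set the pH at 37°C, since Tris loses about 0.03 units per degree of warming.
4. Pair each enzyme tube with an equal-volume storage-buffer control, keeping salt carryover low because salt can suppress killing.
5. Incubate at 37°C, then neutralize and plate at 0, 1, 3, 6 and 12 hours to catch slow killing.
6. Calculate log10(control CFU/treated CFU) for each pair. Exclude conditions where controls die, since the enzyme cannot be credited there.
7. Label a construct conditionally active if it clears a preset one-log threshold in three independent cultures. Retire those negative throughout, listing the conditions tried.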